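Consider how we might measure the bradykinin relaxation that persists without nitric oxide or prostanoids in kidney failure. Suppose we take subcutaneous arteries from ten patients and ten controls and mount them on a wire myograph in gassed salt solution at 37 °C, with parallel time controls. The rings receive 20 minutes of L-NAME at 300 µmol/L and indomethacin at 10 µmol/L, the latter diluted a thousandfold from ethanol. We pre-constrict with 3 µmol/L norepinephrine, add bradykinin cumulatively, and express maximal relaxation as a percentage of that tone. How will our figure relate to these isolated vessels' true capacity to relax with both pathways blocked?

Wire myography with these inhibitors was worked out largely on small arteries from healthy animals. It relies on an endothelium that survives mounting, drugs that reach their enzymes, and tone that holds long enough to record a curve. Human subcutaneous resistance arteries suit it well: they are thin-walled, contract to norepinephrine and relax to bradykinin through the endothelium. The question is whether kidney failure removes any property you need.

I would first consider incomplete blockade, since leftover nitric oxide would inflate your figure. L-NAME must be hydrolysed to its more active form, and it competes with cellular arginine. However, 300 µmol/L is a generous concentration, twenty minutes is a conventional incubation for so thin a wall, and the bath supplies no arginine. Uraemia gives no strong reason to expect resistance to it, and 10 µmol/L indomethacin is ample for cyclooxygenase. A trace of nitric oxide may persist, but it would have to drive a sizeable part of the response to change your reading, which is unlikely.

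The tone also matters, because spontaneous fading would look like relaxation, and diseased vessels might contract differently. Norepinephrine at 3 µmol/L normally gives a strong, sustained contraction in these arteries, particularly with nitric oxide synthesis blocked. Normalising to each ring's own tone handles most differences in force, and your time controls would reveal fading. The ethanol comes to 0.1%, or about 17 mmol/L, which should have little effect beside a maximal bradykinin response and is the same in both groups.

Your figure should therefore be a fair estimate of these isolated vessels' capacity to relax to bradykinin with both pathways blocked, with no substantial bias in either direction. Keep the inhibitors in the bath throughout, and you can read a patient-control difference as a real difference in the remaining response, usually attributed to endothelium-dependent hyperpolarisation, under this level of norepinephrine tone.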